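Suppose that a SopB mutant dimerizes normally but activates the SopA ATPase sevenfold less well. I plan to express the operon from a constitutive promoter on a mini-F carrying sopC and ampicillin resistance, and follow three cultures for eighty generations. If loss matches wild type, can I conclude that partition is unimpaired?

Best answer: That inference rests on passing one test of unknown difficulty. An easy test is passed by damaged and healthy systems alike. Immune cells that have lost some of their antigen-displaying molecules still excite T cells normally when given plenty of peptide, probably because the response is saturated.

In mini-F, expressing the genes beside their centromere makes the test easy, for unknown reasons and even with your promoter. You could show that this construct tolerates the mutation, yet miss a substantial defect.

Before claiming more, supply the operon from a compatible low-copy vector to a sopC plasmid without partition genes or a killing system. Make sure that wild type stabilizes it fully, and select only for the supplier. A sevenfold deficit can then raise loss several hundredfold. Report both layouts.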